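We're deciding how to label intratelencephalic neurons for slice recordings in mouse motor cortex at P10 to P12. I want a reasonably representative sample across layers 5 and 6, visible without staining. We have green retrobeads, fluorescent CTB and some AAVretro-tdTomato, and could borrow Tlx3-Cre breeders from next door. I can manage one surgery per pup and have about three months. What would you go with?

I'd inject fluorescent CTB into the contralateral corpus callosum at P5. Many deep IT neurons have a transient callosal axon then, which cortical injections often miss. CTB is visible in live slices within a few days and needs no breeding.

Use 0.5% CTB at two sites, spreading about 460 nl each over depths of 1.05 to 1.35 mm, at no more than 9 nl per second. Wait a few minutes before withdrawing. The somatosensory coordinates are 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, so motor cortex needs more anterior sites and its own validation. Use the first litter to check confinement to the tract at two hours and layer 6 labeling at P10. You may still miss some IT cells, so describe your sample as callosal at P5.

The alternatives suit narrower needs:

- CTB in contralateral motor cortex (two or three sites, 50 nl each at 0.4 and 0.7 mm deep) is easier but less representative.
- Retrobeads are better for a confined injection or a long survival, though green beads can be hard to see against autofluorescence.
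- AAVretro-tdTomato shows dendrites nicely, but needs injecting around P1 to P2 for enough expression, and its tropism can underrepresent layer 6.
- Tlx3-Cre with a reporter avoids surgery, but mainly labels layer 5 IT cells, and breeding would use much of your three months.

Avoid the ipsilateral striatum as a target, because pyramidal tract neurons also take up tracer there. When recording, find labeled somata with brief illumination, patch under infrared optics, and include biocytin to confirm layer and morphology. Fix the injected hemisphere from every pup to check the site.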